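A mass spectrometrist might assume that searching more candidate sequences identifies more peptides. However, doubtful candidates of the same mass can outscore true sequences and take their spectra, so correct identifications fall as the list grows.

Similarly, cells engineered to make a cystine transporter tend to import less than its abundance predicts, probably because other transporters need the same escort to the surface. In both cases, claimants multiply while the supply stands still.

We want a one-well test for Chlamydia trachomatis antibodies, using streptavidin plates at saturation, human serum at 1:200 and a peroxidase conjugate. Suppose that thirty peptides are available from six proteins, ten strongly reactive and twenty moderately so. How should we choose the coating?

Here too, every addition divides something finite, leaving less for the best performers.

- **Supply:** spectra, escorts, coating sites.
- **Rivals:** wrong sequences, other transporters, other peptides.
- **Loss:** identifications, uptake, weakly positive sera.

Coverage in separate wells can overstate a mixture's coverage. Mixed signals typically fall below the best individual signal despite excess antigen, probably because antibodies bind with only one arm. Strong mixtures may lose about five points of sensitivity, and moderate ones twenty or more.

Start with the ten strong peptides, each at a tenth of the total. Labs disagree about small mixtures, so compare every candidate with separate wells on the same sera, giving it its own cutoff from negatives. Enlarge it only when positives increase at equal specificity.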